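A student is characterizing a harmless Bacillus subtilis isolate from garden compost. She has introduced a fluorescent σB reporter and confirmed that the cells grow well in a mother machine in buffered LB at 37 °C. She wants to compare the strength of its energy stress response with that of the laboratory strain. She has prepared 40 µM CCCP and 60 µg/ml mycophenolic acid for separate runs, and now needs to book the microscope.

**Question 1. Would one hour of imaging after each drug arrives be enough?**

It would miss nearly all of the mycophenolic acid response. In laboratory cells, that treatment takes approximately 190 minutes to reach half its final signal, which then persists. CCCP gets halfway in approximately 20 minutes and subsides after a short peak. An early reading could wrongly suggest that both strains ignore mycophenolic acid.

**Question 2. How should she measure response strength?**

For mycophenolic acid, she should record at 10-minute intervals for at least ten hours from arrival, timed with dye. The plateau begins when (mean signal − baseline)/(maximum − baseline) stays above about 0.9 and the trace levels off. She should average four to six plateau frames per lineage and subtract the pretreatment value. For CCCP, she should locate the early peak precisely.

**Question 3. Can the isolate simply be scored at the laboratory strain's time?**

She cannot assume so, because these timings come from one setup and may not transfer. A slower isolate would look weaker while still rising. She should find each strain's plateau separately, extending any run that ends before it.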